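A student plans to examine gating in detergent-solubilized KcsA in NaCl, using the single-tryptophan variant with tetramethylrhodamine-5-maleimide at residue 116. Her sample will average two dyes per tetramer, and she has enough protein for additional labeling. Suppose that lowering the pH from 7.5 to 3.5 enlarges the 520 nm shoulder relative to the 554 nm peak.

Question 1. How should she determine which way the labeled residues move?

Answer 1. She should compare the fluorescence anisotropy of her sample with that of a sparsely labeled one at both pH values. Hers has 0.5 dyes per subunit, and about 0.05 gives a control in which most labeled channels hold a single dye. With vertical excitation, she measures vertical and horizontal emission, subtracts blanks, and calculates

r = (IVV − G·IVH) / (IVV + 2G·IVH),

where G corrects for the detector's polarization bias. She then finds r(sparse) − r(heavy) at each pH. Identical dyes exchange energy by homo-FRET, which depolarizes their emission more when they are close. In this channel the difference shrinks in acid, showing that the residues move apart. Independent structures of the two states can also supply the direction.

Question 2. Why can't she just interpret the growing shoulder?

Answer 2. The shoulder comes from H-dimers, nearly dark dye pairs that must both touch and lie face to face. Their abundance is therefore no simple measure of spacing. In this variant, acid opening produces more of them even though the attachment sites separate, and someone who equated stacking with closeness would announce that acid closes KcsA. Looser helices may let the dyes align, although a more favorable position or charge environment is another possibility. Blank-corrected A520/A554 remains useful for distinguishing states once other evidence has identified them.

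Question 3. What must she check before writing her conclusion, and what should it say?

Answer 3. She must measure fluorescence lifetimes at both pH values. A dye that emits sooner has less time to rotate, which raises anisotropy without any separation. In this variant the mean lifetime stays essentially constant. She should give no distance without a model covering dimers and the varying number of dyes per channel. With the lifetime confirmed and the anisotropy difference reduced, she should write that acid widens the gate and that a high absorbance ratio marks the open state.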